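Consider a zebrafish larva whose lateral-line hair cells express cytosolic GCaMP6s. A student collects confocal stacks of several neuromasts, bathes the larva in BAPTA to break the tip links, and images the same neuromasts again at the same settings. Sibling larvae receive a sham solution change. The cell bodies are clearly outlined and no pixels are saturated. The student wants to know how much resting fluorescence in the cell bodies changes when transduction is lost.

Most people would begin by outlining each whole cell body and comparing its mean intensity before and after treatment. That is the right approach here.

A whole-cell outline misleads when hair cells are loaded with an AM-ester dye such as Fluo-4 AM. The ester crosses membranes and appears to become trapped in organelles beneath the cuticular plate. These stay bright when transduction stops, so measurement must be confined to the lower half of the cell. This larva, however, makes its own indicator, a cytosolic protein. No ester has been loaded, and there is no trapped dye to avoid.

Match each cell between the two stacks and outline its soma, leaving out the bundle. Discard cells that are extruding or visibly damaged. Subtract background, then divide the mean intensity after treatment by the mean before. Average these ratios within each larva and compare them with the sham ratios, which account for bleaching and handling. Report the result as a relative change in fluorescence, since the indicator has not been calibrated to concentration.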